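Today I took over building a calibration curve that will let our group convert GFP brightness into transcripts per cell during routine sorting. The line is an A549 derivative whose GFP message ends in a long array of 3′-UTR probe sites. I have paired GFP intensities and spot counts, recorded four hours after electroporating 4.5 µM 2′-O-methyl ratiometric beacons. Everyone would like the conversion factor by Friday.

The curve will be applied to unlabeled cells, so my calibration cells must behave like them. At 4.5 µM, I cannot assume that. These beacons can increase both the message and its protein, and if RNA rises before GFP catches up, my slope will be biased. The effect depends on the line, and its size at four hours is not established.

My priority is therefore to compare loaded cells with cells given only the electrical pulse, using quantitative RT-PCR and GFP flow cytometry at 4 and 24 hours. I will cover doses from 0.05 to 5 µM.

Sister dishes fixed at 5 hours will get coding-region single-molecule FISH. After independent three-dimensional spot detection, I will express matches as fractions of both FISH and beacon totals, and judge them against two-color FISH. That locates the detection plateau, but says nothing about whether the RNA pool grew.

I will collect fresh four-hour pairs at the lowest plateau concentration with normal expression, trying 0.4-0.8 µM first. Only those data will go into the conversion factor.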